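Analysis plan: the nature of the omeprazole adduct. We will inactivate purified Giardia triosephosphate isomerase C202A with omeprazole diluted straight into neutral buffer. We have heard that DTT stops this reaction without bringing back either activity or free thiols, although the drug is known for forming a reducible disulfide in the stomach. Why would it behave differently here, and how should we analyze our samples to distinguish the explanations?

The adduct probably resists DTT because it is not a disulfide. A thioether to the drug's benzimidazole ring is one candidate, although a disulfide buried out of DTT's reach remains possible. Acid-activated drug does form disulfides with this enzyme, so we will also test whether omitting activation matters.

1. We will incubate enzyme at 37 °C with 1 mM unacidified drug, 1 mM acid-activated drug or solvent alone. All arms will have a final pH of 7.4, so that the drug's history is not confused with acid damage to the protein.

2. At about 75%, 50% and 20% residual activity, we will split off paired aliquots, add 5 mM DTT to one, and follow both beside matched drug-free samples. Only a rise will count as reversal. With unacidified drug we expect a plateau, which shows only that inactivation has stopped.

3. We will count thiols before and after 15 minutes in 5 mM DTT. Samples will be centrifuged to remove precipitate and desalted to remove drug and DTT. Soluble protein will then be assayed with 1 mM Ellman's reagent in 5% SDS, and thiols per subunit expressed relative to identically handled drug-free enzyme.

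4. Wherever activity stays low, we will run the reduction with and without denaturant. This comparison bears most directly on the explanation. Thiols that remain blocked in both will support a non-disulfide adduct. Thiols freed only on unfolding will suggest a buried disulfide, and thiols freed in both will suggest that the drug leaves but the damage lasts.

5. We will compare the two drug preparations. Recovery with activated drug alone would show that activation matters for reversibility.

Any arm that regains both activity and thiols will be reported as reversible. If thiols stay blocked even after unfolding, we will report support for a non-disulfide modification and leave the bond unnamed.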